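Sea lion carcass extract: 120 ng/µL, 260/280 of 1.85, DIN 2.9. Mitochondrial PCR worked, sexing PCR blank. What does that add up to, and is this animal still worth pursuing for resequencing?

That adds up to degraded DNA with little amplifiable nuclear template, and much of the 120 ng/µL may be bacterial. Mitochondrial PCR survives because there are far more copies per cell. The blank doesn't mean female, provided your assay includes an X or autosomal product. The animal is still worth a cheap test for short-read resequencing, though long reads are out.

Check the concentration by Qubit, then repeat the sexing neat and at 1:10 alongside known male and female controls. If dilution rescues it, you have inhibition and need a cleanup. If only a nuclear target of about 100 bp works, fragmentation is the problem.

The deciding test is a library with little or no shearing, sequenced to a few million reads and mapped to a sea lion reference. As a rough guide, above 30% mapping with good projected complexity I'd proceed, at 10 to 30% I'd do so for an important animal, and below that I'd re-extract from petrous bone or tooth root. X versus autosome coverage from the same run should give you the sex too.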